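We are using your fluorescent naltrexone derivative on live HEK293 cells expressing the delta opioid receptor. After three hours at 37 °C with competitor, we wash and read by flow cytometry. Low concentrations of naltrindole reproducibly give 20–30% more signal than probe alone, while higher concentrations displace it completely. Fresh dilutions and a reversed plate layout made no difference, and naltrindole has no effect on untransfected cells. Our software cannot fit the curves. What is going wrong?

Naltrindole is most likely acting as a pharmacological chaperone. It enters cells and helps immature delta receptors reach the surface, so low concentrations add more binding sites than they block.

To check, repeat with brefeldin A (about 5 µg/mL, added 30 minutes beforehand), which should remove the hump. If your receptor has an extracellular tag, naltrindole alone should also increase surface staining.

For fittable curves, bind at 4 °C to stop trafficking, confirming equilibrium and remeasuring the probe's Kd there. This also prevents any probe-induced receptor loss. If the hump survives in the cold, consider cooperative binding and test it in membranes.

Don't force a fit or drop the high points, because a changing receptor number would still bias the IC50.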